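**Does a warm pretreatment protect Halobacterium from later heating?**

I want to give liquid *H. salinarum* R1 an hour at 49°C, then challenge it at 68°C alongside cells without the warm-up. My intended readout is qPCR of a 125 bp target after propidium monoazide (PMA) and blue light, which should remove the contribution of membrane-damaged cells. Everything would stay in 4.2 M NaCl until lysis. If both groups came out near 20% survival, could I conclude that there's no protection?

**Best answer**

No. In brine, heat-killed R1 keeps enough signal after PMA that very different survival levels can look alike. High salt makes the dye less effective, but a lower-salt buffer only delivers strong suppression when you pair EDTA with a long amplicon.

Take each pellet up gently in 0.5 ml of 2 M NaCl, 25 mM KCl and 15% sucrose. The cells won't tolerate less NaCl. Incubate with 5 mM EDTA for 10 minutes, then divide into tubes with and without 50 µM PMA. Leave both dark for 10 minutes and illuminate for 40 (470 nm LEDs, 0.5 cm away, gently shaken on ice). Lyse 5 µl in 45 µl water and put 1 µl into a 10 µl reaction for a **579 bp** 16S target.

Stain your stressed cells for live/dead status before and after the buffer and EDTA steps to catch handling damage. PMA should add almost no cycles for unheated cells and at least ten for cells killed at 70°C for 10 minutes. When it does, calibrate with known live/dead mixtures and run your challenge.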